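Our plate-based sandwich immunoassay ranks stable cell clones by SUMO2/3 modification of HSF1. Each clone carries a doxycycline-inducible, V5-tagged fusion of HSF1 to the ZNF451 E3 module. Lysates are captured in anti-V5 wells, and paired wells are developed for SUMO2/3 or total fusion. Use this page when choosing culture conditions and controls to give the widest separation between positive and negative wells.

Every positive well depends on a tethered ligase drawing on free SUMO2/3 before lysis. Treatments that drain this pool can narrow the assay window.

1. Keep MG132 out of the induction medium. Adding it to preserve conjugates can weaken the positives, most likely because other proteins then hold on to the available SUMO2/3.
2. Set the baseline with a fusion lacking both functional SUMO-interacting motifs. Disabling only one can leave cellular activity and raise your negatives.
3. Include 20 mM N-ethylmaleimide at lysis so that conjugates survive capture.
4. Subtract blanks and rank by SUMO2/3 signal over total fusion signal, since expression differs among clones.
5. Confirm that four hours of 5 µM ML792 removes the signal, because a plate shows no bands to inspect.
6. Pilot one clone with and without MG132, as results across labs are inconsistent and HSF1 may respond differently. Blot for free SUMO2/3 and total fusion alongside the plate. Treat the full set only if the pilot shows a real improvement.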